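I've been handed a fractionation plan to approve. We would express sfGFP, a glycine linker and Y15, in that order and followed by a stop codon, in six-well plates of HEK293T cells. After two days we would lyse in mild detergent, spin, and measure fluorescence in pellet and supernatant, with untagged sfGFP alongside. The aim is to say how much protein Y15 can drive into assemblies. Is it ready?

Reading along the construct, I see that everything hangs on a few residues at the point where translation ends. It is tempting to treat a peptide like that as a portable part, but its performance can change when it is moved. A single arrangement may then give a poor estimate of what it can do.

I couldn't guess the bad position from first principles, and the mechanism hasn't been worked out. It is simply known that Y15 assembles weakly when it finishes an sfGFP chain. I should therefore expect too little in the pellet. The untagged control would stay soluble as intended and give no warning, so we would underrate the tag or waste time adjusting the spin.

I'll ask for Y15 at the N-terminus, followed by a short glycine linker and sfGFP. With that design, somewhat over half the protein should pellet. If we need the original order, I'll have HA added after Y15, which brings assembly to a similar level.

I'll confirm with anisotropy, looking for roughly half the untagged value. That measurement must stay in the protocol if we later try a monomeric cargo, because puncta seem to require the cargo's own oligomerization and images alone could miss its clusters.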